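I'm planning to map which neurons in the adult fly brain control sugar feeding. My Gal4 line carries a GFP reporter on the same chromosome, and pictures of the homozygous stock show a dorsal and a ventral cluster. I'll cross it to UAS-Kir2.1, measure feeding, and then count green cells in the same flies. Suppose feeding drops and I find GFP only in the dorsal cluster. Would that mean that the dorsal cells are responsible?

It wouldn't establish that. The pictures come from flies with two copies of the driver-GFP chromosome, and my test flies will have one. I could lose sight of a cluster without losing all expression in it.

The case I know is RRa-Gal4 in third instar larvae, where one driver-GFP chromosome labels essentially only aCC and two add RP2. Too little Gal4 is the probable explanation, although the second reporter might just make weak expression detectable. That driver also reaches RP2 earlier in development, apparently even with one copy. Results differ between labs, and mine is another insertion at another stage, so I should treat this as a risk and test it.

First, I'll rear homozygotes alongside flies from a driver × w1118 cross. I'll stain age-matched brains together, image them at identical settings, and count cells in each cluster.

If the ventral cells appear mainly with two copies, I'll use homozygotes to see them. If they appear with one, my outcross isn't dorsal-only, and I'll need to find out why they are dark in the Kir2.1 flies. If they appear in neither group while the dorsal cells stain well, homozygosity isn't enough in my hands.

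Second, and most important, I need to know whether Kir2.1 acts in the ventral cells of the actual test genotype. I'll identify them independently of this GFP and check for the channel or reduced excitability. I'll also look at younger stages, because earlier silencing could leave a lasting effect.

If those cells turn out to be unaffected and I want to test their role, I'll first try two driver copies, then check silencing again in case only the picture improves. Each comparison gets a control with matching driver and reporter dosage.

For now, I'll attribute any feeding change to the driver's cells as a group, and book the dosage comparison before the behavior runs.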